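Heating coated carbon nanotubes in oxygen is meant to tell you how much polymer they carry: burn off the coat and record the weight lost. With polyamine coats, however, the tubes probably burn too, at temperatures that bare tubes survive. The polymer is overestimated even after you subtract a blank.

Biochemists have similar trouble when they judge binding by how fast a molecule leaves an enzyme fixed to a chip. Certain enzymes, when crowded, probably assemble and cut the molecule. Departing fragments count as letting go, so binding looks too weak. Both readings probably have two sources, and we credit only one.

Now come down to the shore.

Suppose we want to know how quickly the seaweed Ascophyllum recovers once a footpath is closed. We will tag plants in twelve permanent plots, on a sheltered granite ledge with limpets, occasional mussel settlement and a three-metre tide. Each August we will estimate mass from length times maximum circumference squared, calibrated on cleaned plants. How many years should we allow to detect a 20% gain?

Before counting years, ask what else can get inside that tape. Anything that adds to a total gets reported as the thing you named it after. Mussels lodged among the shoots are our burning nanotubes, or our departing fragments, and cleaned calibration plants are as blind to them as the bare-tube blank. Just 10% extra girth adds about 21% to the estimate, so one settlement could supply your whole recovery. And there is something neither laboratory case predicts: mussel threads tie the shoots together, and pulling them apart breaks the plants you are following.

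So change the measurement before you set the schedule. On plants over 10 cm, take length and the circumference 2–3 cm above the holdfast, leaving the canopy alone. Measure, harvest, clean and weigh about 200 plants outside the plots, and regress log mass on the log of length times basal circumference. Expect about twice the scatter on that scale. Work out your years from plot totals obtained this way, because you can repeat this measurement every August.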